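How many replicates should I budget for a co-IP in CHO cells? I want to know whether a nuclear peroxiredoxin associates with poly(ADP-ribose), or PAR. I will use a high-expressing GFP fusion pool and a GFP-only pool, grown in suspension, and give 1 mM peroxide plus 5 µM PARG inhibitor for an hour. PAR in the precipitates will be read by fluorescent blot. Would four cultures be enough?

Best answer: Before counting cultures, notice that your bait acts on the stimulus you need to create its ligand. Raising such a protein can weaken the stimulus until there is hardly anything to bind. Repetition only reproduces that bias.

Peroxiredoxins consume peroxide, so your fusion pool may suffer less DNA damage and make less PAR. That is only a suspicion at this dose, but if it is right, four consistent negatives would mislead you.

The precedent is CHD6, whose overexpression in human cells strongly suppresses peroxide-induced PAR despite PARG inhibition. Spend your first cultures on total PAR blots of both pools, with inhibitor, with and without peroxide. If induction is intact, four independent co-IPs are a sensible start. If it collapses, put those replicates into capture on streptavidin beads loaded with biotin-PAR. Use 2 mg of untreated extract per 5 µL of beads for two hours at 4°C, wash, and detect GFP. Give every replicate biotin-only beads, a GFP-only extract and a known binder such as GFP-CHD4.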